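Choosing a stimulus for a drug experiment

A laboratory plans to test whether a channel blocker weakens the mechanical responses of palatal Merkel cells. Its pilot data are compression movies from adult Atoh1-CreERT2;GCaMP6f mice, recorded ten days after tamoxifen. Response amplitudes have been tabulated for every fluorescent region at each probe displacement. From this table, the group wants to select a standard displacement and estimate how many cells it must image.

Both decisions depend on which cells produced the pilot signals. In adult oral epithelium, most Atoh1-CreERT2 label can lie outside Merkel cells. Other epithelial cells also respond to compression, sometimes more strongly, so the planned experiment could be tuned to the wrong population.

First stain palate whole mounts for GFP and the Merkel marker keratin 8 (K8). Calculate specificity as double-positive cells divided by GFP-positive cells, using areas where borders are unclear. Evidence on this driver is limited, and a cross that proves specific remains usable.

If specificity is poor, retain only pilot responders individually confirmed as K8-positive, or repeat the pilot with VGLUT3-Cre driving GCaMP6f and validate it the same way. Measure background-subtracted (F − F0)/F0, where F0 is baseline fluorescence, in single cell bodies about 9–12 µm wide. If gingiva is added, accept only clustered cells there.

Choose the displacement from these cells' response curves. Then divide the number of responders needed by the responding fraction. Since perhaps one Merkel cell in five responds, obtaining 40 responders means imaging roughly 200 cells, spread across several mice.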